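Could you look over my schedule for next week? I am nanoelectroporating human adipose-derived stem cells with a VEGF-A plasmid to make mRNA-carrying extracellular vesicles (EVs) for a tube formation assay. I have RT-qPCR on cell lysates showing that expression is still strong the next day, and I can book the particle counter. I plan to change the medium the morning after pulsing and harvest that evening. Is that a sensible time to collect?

Next-day harvesting assumes that export lags expression, but your morning change could discard the best vesicles. EV mRNA can peak alongside cellular mRNA at about 8 hours, before particle release peaks near 12, then fall quickly while both expression and secretion remain high.

Collect and replace the medium every 4 hours from pulsing to 32 hours. Measure small EV numbers and DNase-treated transcript copies in each fraction. Pool from time zero until fractions add many particles but few copies. Plan provisionally on 0–16 hours, but trust your own curves, because these timings rest on limited evidence.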